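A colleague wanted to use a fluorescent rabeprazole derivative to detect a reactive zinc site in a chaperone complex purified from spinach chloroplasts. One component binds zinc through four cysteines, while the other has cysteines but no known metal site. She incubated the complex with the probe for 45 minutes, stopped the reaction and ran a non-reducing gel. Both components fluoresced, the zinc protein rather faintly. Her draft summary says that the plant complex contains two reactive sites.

The gel does not yet support two sites. This probe forms an exchangeable disulfide, which can be attacked by surface cysteines or by ligands freed when the modified site loses zinc. One site could thus lose its own signal while labelling its neighbour, well before the reaction is stopped.

She should repeat the experiment with N-ethylmaleimide (NEM) present throughout a much shorter incubation. NEM blocks exposed thiols, while zinc largely shields its ligands and leaves them able to react with the probe.

Starting with 0.2 mg/mL protein in pH 7.5 buffer free of reductants and chelators, she should treat aliquots with 0, 1, 10 and 50 mM fresh NEM for 10 minutes at room temperature. She should then add probe directly to 1 µM, wait 2.5 minutes and add non-reducing loading buffer.

If the zinc protein sharpens while its partner fades, transfer is the likely explanation. The benefit is not established across proteins, so she should use the lowest effective dose. A separate control containing 2.5 mM EDTA and 1% SDS should lose the signal.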